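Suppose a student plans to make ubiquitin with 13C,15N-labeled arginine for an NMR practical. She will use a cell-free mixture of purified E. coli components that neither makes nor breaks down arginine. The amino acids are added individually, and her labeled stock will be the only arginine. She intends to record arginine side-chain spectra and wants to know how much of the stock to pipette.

**When does a modest dose waste label?**
It does when living BL21(DE3) cells express ubiquitin in M9. Incorporation stays low up to about 40 mg/L, so start at 80–120 mg/L, shrinking the culture if label is scarce. Labs differ, so check incorporation before scaling up.

**Does that apply to her reaction?**
No. Her mixture neither makes nor destroys arginine and receives only the labeled form, so nothing dilutes or diverts it.

**How much should she add?**
She should use the standard amount in the cell-free recipe and proceed.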